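Lock one part of a model at a wrong value, and the adjustable parts inherit the mistake.

A polymer film flattens faster when it can slide over a nonstick coating. An analysis that allows no sliding credits the speed to a runnier liquid, and underestimates viscosity severalfold while fitting the shape well.

Likewise, isotope effects fitted to microbial nitrogen conversion should be constants, yet they can drift with the strength of the label in the water. They are probably absorbing oxygen exchange that the model leaves out.

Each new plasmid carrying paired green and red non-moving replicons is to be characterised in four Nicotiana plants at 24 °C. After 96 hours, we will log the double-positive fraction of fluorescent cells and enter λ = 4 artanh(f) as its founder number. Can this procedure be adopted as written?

It locks the colour share at a half, as slip was locked at zero. Like the viscosity, λ will come out low, because imbalance thins the double-positive class.

Pairing equalises delivery, but green may found only 13–32% of lineages, and λ can be halved. The logged fraction cannot reveal this. Slip can be separated out with a reference film, but shares vary between repeats, so estimate them alongside λ every time.

1. Log green-only (G), red-only (R) and double-positive (B) cells per repeat.
2. Enter λ = ln(1 + B/R) + ln(1 + B/G), and the first term divided by λ as the green share.
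3. If either single-colour class is empty, count more cells, since λ then has no upper bound.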